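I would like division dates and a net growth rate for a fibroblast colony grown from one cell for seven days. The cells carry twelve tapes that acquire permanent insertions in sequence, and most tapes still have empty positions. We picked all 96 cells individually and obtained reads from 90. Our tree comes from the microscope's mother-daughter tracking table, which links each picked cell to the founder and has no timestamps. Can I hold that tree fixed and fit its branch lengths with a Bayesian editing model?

Yes. Holding a tree fixed is risky when it was clustered from the edits, as with UPGMA. Cells in the wrong group may then drag ancestral divisions toward the start and greatly inflate growth. Your relationships come from tracking the cells under the microscope, so there are no clustering errors for the dates to absorb. Go ahead as planned.

1. Match each tape profile to its tracked cell. Prune the six cells without reads and any lineages that died, leaving a rooted tree with 90 tips.

2. Load the tree and the ordered edits into SciPhy in BEAST 2. Turn off the moves that change topology, and keep those that change node times.

3. Place all tips at harvest and fix the origin seven days earlier. The first division can fall some time after that origin.

4. Allow a separate editing rate for each tape and unequal probabilities for the insertions.

5. Use a birth-death-sampling model for growth. Estimate the sampling fraction, and compare with a run that fixes it at 90/96, about 0.94.

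6. Run independent chains, discard the burn-in, and confirm that they agree and mix well.

7. Report each division date with its 95% interval. Branches with few new edits will be dated loosely. Report net growth as r = birth rate − death rate, also with its interval, since that difference is better determined than either rate alone.

8. Compare exp(7r) with the 96 cells you harvested. The count suggests about 0.65 per day, or a doubling roughly every 26 hours, though chance matters in such a small colony. Also compare ln(2)/r with what you normally see in these fibroblasts.

If those checks disagree badly, look for labels swapped during picking or an editing rate that changed during the week. Otherwise, use the dated pedigree as it stands.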